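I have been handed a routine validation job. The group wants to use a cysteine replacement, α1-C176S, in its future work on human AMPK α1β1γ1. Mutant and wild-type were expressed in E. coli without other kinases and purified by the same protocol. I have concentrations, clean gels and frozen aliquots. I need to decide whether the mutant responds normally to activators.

My first instinct is to assay them straight from the freezer, but identical handling does not guarantee identical phosphorylation. Wild-type can leave the bacteria with over half its β1-Ser108 autophosphorylated, while C176S should have none detectable. Since that phosphate stabilises the drug pocket, I could reject a sound enzyme for responding weakly to A-769662 or salicylate.

I will confirm that the substitution sits two residues after conventional Thr172, then blot both stocks for pSer108, pThr172, total α1 and total β1. CaMKK2-treated wild-type will be my positive control. I expect the stocks to differ only in pSer108, though the evidence is thin enough that I need to see it myself.

Next I will check function with A-769662 plus AMP, which should activate even unphosphorylated mutant synergistically.

Above all, I must match phosphorylation before comparing responses. I could dephosphorylate both, but I want active enzyme, so both get CaMKK2 and MgATP until Thr172 and Ser108 plateau. I will confirm by mass spectrometry, since the mutation might affect the pThr172 antibody. Then I can compare each activator alone.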